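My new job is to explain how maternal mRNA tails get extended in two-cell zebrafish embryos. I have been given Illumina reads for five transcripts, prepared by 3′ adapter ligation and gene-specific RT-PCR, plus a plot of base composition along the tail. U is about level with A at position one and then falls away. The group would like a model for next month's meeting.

Before drawing anything, I need to see that peak in a differently made library. This preparation can overstate first-position U severalfold, and retrimming would leave me with the same selected molecules. I will get ribodepleted RNA-seq from two-cell embryos, find a few dozen reads per transcript crossing the genome-checked UTR end, and calculate U over total coverage at each early tail position. Merely finding some U will not do, because its frequency and location must both match. Until they do, my slide says that the amplicon peak may be technical, and it shows no mechanism.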